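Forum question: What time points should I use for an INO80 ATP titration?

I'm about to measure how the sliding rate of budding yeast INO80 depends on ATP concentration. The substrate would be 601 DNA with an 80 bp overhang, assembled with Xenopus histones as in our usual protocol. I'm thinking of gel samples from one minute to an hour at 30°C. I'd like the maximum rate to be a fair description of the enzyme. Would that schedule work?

Best answer: Settle the substrate first, because it determines the schedule. Xenopus nucleosomes are slow substrates for this enzyme, and even perfect sampling would give you too low a maximum rate. Yeast nucleosomes with your overhang move roughly fiftyfold faster at 10°C, and they are faster at 30°C too.

Assemble yours with yeast H2A, H2B and H3. Don't stop at swapping the dimer or H3 alone, as each buys only about sevenfold and you need both for the full gain. You can leave H4 as Xenopus, which keeps you within twofold of an all-yeast substrate.

With these nucleosomes and ample ATP, the reaction at 30°C is almost complete within seconds, so a one-minute sample would show only the plateau. Since ATP is your variable, use temperature to slow things down. Run the whole titration at 10°C with 40 nM INO80 and 10 nM nucleosomes, and include a tube without ATP. Start sampling as early as you can quench reliably, fit each rise, and plot the resulting rates against ATP concentration.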